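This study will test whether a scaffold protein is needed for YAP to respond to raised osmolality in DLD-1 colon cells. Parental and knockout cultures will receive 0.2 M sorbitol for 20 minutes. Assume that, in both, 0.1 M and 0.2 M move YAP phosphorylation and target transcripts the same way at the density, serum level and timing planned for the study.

Dose matters when a strong stimulus stands in untested for a mild one. Sorbitol at 0.1 M, near the rise in regenerating mouse colon, reduces YAP phosphorylation through OXSR1 within 20 minutes in HeLa cells, while 0.4 M increases it in HEK293T cells. Findings vary among laboratories, so the direction needs a local check. Here, agreement between the two doses under our own conditions supplies that check. We will keep 0.2 M and compare the genotypes on their changes from untreated controls in phospho-S127 over total YAP and in CTGF expression.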